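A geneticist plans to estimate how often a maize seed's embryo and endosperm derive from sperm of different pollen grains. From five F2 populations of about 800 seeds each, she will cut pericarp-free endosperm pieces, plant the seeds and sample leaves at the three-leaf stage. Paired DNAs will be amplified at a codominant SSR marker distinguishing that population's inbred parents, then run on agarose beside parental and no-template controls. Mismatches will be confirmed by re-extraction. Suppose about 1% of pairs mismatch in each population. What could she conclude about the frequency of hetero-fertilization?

I'll follow the alleles from the F1 plant, whose pollen carries A or B in equal proportions. The egg and polar nuclei descend from one megaspore, so they share a maternal allele, and a true mismatch should come from the sperm.

When two grains contribute, the embryo and endosperm receive A and A, B and B, A and B, or B and A, with equal probability. The first two outcomes look exactly like ordinary fertilization. Half the events therefore vanish before any DNA is extracted, and re-extraction cannot recover them. All five populations share this loss, so their agreement would not expose it.

Do the remaining events survive to the gel? With maternal A, I get either an AA embryo with AAB endosperm or an AB embryo with AAA endosperm. Both give one band against two, so she needn't judge dosage. Removing the pericarp excludes maternal tissue that could add a band, and the leaf faithfully represents the embryo. A faint paternal band in 2:1 endosperm could be missed, but that imbalance is mild for a well-resolved SSR. Seeds that fail to germinate also drop out, which matters little if emergence is good.

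She could conclude that about 1% of seeds show detectable hetero-fertilization, implying a true frequency of roughly 2%, assuming independent grains and normal marker segregation. About 40 mismatches among 4,000 pairs would represent about 80 events. She should apply that twofold correction or add unlinked polymorphic markers, since three would detect about 88% of events and five about 97%.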